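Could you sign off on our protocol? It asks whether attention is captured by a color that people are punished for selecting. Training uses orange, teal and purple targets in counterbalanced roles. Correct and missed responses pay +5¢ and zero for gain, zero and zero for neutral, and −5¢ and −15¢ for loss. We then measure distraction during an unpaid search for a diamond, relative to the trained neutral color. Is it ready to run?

Reviewers often object that any former target can capture attention, but your trained neutral baseline answers them. I am more interested in a condition that is named for the sign of its payoff, when the participant has two payoffs to compare. Behavior is probably shaped by what an action changes, and escaping a large fine is a change for the better.

Subtract the missed payoff from the correct one, and you get +5¢ for gain, zero for neutral and +10¢ for loss. Your supposedly punished color is the most profitable one to find. Expect it to capture attention, and to tempt you into a claim about punishment that reward could explain.

Change the training before you start, so that the cost falls on correct responses alone. A correct loss response should bring −10¢ with probability 0.8 and +10¢ with probability 0.2. Swap the probabilities for gain, and give zero for neutral targets and for every error or timeout. Tell participants only that they can win or lose money. It may seem that they would abandon the loss color, but in practice accuracy drops only modestly.

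Absorb that drop by drawing each target from whichever color has the lowest count of correct responses, allowing for about 20% more loss trials than gain trials. Finally, ask everyone why they won or lost, count any mention of color as awareness, and test its interaction with distractor condition. People who spot the color and withhold on purpose should show loss capture, especially in the aware group.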